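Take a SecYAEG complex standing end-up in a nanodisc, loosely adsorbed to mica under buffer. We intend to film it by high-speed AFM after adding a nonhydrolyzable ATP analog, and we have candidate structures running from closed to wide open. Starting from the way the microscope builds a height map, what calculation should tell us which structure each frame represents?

Write H(s, p) for the image of state s in pose p. Line y is recorded at its own moment, so

I(x, y) = H(s, p_y)(x, y) + noise.

Choosing the best-correlated static structure assumes that every p_y is equal. When the molecule moves, the fit absorbs pose changes by changing s. In simulated images of this complex, that cuts exact-state accuracy by more than half, at a jitter level that may exceed real motion.

The line poses are unknown, but we can sample them and learn to disregard them:

1. Cluster a simulated transition into states and render clean images.
2. Make noisy copies, displacing each line from the initial pose with Gaussian standard deviations of 0.9 nm, 2.5° tilt and 5° rotation. Start with caps of 1.2 nm, 5° and 10°, widened to cover your distortion.
3. Train one network to recover both clean image and state, minimizing 100 × mean squared error + cross-entropy.

On matching simulations, this largely prevents misassignment. Therefore take s from the network for each stage-subtracted, centered, cropped frame, then obtain p by fitting that state's cluster center to the denoised image in 5° steps.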